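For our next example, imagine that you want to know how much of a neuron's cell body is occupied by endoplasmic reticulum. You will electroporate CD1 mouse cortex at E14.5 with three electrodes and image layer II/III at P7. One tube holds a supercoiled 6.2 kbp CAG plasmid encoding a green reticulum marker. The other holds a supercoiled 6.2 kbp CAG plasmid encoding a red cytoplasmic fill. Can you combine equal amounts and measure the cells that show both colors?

Yes, mix them one to one and measure the double-labeled cells. Let me explain why the ordinary approach is right here.

Co-electroporation gives you a depth bias when one plasmid is larger than the other. In mouse cortex, the big one labels the later-born neurons near the surface, and the small one labels those along with deeper neurons. Using the same promoter and the same number of molecules does not stop that. With such a pair, choosing double-labeled cells means favoring the superficial part of the labeled population.

Now look at our two tubes. Each contains a 6.2 kbp plasmid in the same physical form. If tissue sieves DNA by length, these two are sieved alike. If longer plasmids enter cells or express less efficiently, neither has that disadvantage relative to its partner. This is already the pair you would design for co-expression, and equal masses are also equimolar.

So you inject the mixture, collect the brains at P7, and divide the green area by the red soma area in each double-labeled neuron.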